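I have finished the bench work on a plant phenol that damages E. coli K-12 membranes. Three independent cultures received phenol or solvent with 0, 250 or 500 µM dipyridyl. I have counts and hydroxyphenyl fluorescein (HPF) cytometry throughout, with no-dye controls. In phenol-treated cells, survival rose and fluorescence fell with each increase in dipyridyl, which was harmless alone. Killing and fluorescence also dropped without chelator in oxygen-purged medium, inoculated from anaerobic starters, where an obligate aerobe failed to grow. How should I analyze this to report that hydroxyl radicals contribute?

The standard interpretation fits your experiment. Trouble arises when dipyridyl interacts with a membrane-active compound so that the radical signal stays high or climbs, sometimes with extra killing. Survival then cannot tell you what removing radicals would do. In your phenol-treated cells, fluorescence fell as dipyridyl increased, so you can proceed as usual.

1. Arrange the six aerobic conditions by culture. Average any duplicate plates, so that the three independent cultures are your replicates.

2. Use the no-dye controls to account for background fluorescence, and apply a consistent gating rule. Record the percentage of HPF-positive cells next to the colony-forming units (CFU) for each sample.

3. At each dipyridyl dose, calculate log reduction as log10(CFU without phenol / CFU with phenol). Both counts must come from the same chelator dose, which accounts for any slowing of growth in the controls.

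4. Subtract the log reduction at each dose from that without chelator to obtain the protection. Plot it beside the HPF values, showing every culture. A joint decline in signal and killing supports a radical contribution.

5. Calculate the anaerobic log reduction against the anaerobic solvent control, and compare killing and HPF with the chelator-free aerobic values. Describe your starters, purged medium and obligate aerobe control in the methods. Both readouts dropped, so this comparison agrees with the chelator result.

A suitable statement is: "Iron chelation and oxygen removal each reduced HPF fluorescence and killing, supporting a contribution of hydroxyl radicals to aerobic lethality."

Report any killing that remains without oxygen, since that portion does not need reactive oxygen, and acknowledge that HPF can respond to other oxidants. Findings with membrane-active compounds are mixed, and protection can depend on dose and growth phase, so recheck both readouts before extending the claim to other conditions. You can write up the present data now.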